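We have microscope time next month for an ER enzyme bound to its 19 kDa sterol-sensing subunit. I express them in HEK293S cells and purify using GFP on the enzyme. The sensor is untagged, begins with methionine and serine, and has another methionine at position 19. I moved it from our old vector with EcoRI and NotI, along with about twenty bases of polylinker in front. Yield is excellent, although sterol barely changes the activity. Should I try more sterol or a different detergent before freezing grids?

Reclone the sensor without that polylinker before changing the assay or freezing anything. Such leftovers can leave you with mostly N-terminally shortened protein, possibly through initiation at the next methionine. That explanation has limited support, and leader length alone predicts little, but your GFP purification would readily recover a shortened sensor. Neither extra sterol nor new detergent would replace missing residues.

Design the forward primer with just a clamp, EcoRI, a Kozak element and the beginning of the gene. Keep the serine, because swapping it for alanine to improve the Kozak match can itself impair regulation. Leave this end untagged. Make a second plasmid starting at methionine 19, and sequence both from promoter to downstream junction.

Losing 18 residues removes about 2 kDa, so compare both purified complexes with your current batch on a Tricine gel. You want one sensor band running above the deletion. Send doublets or matching bands for mass spectrometry.

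Next, measure specific activity and sterol response for these preparations and for enzyme alone. If the rebuilt complex resembles both controls, keep investigating. Even an excellent map cannot tell you whether an invisible terminus is mobile or missing.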